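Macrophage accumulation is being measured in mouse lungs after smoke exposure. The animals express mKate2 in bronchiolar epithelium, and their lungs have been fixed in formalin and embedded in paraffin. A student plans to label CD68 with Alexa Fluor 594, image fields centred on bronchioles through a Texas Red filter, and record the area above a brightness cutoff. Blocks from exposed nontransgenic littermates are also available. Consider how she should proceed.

She should label CD68 with Alexa Fluor 647 and reserve Texas Red for mKate2.

**Why change dyes?** The reporter can outlast fixation, embedding and dewaxing, glowing without antibodies or retrieval. Epithelium would then join the Alexa Fluor 594 signal, potentially multiplying the apparent macrophage area.

**How can she confirm survival?** Existing evidence is qualitative, so she should compare DAPI-only sections from exposed transgenic and nontransgenic mice at identical settings, looking for extra red epithelial cells.

**When can she trust the cutoff?** It should retain specific CD68 staining while selecting almost nothing from the reporter-only section under 640 nm excitation.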